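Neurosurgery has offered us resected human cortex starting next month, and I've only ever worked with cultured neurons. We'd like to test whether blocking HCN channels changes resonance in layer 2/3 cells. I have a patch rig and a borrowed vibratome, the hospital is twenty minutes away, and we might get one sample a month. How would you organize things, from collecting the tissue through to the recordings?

Spend this month rehearsing on rodent slices, including a mock journey, so that your first human sample isn't your first slicing attempt.

1. Confirm ethics approval, consent, biosafety arrangements and hepatitis B vaccination. Ask for uncauterized cortex away from the lesion, and record region, diagnosis and medication.
2. Collect directly from theater into ice-cold, carbogenated NMDG or sucrose cutting solution, and transport it sealed or bubbled.
3. Cut 300 to 350 µm slices perpendicular to the pia to preserve apical dendrites. Check the vibratome's blade vibration beforehand.
4. With NMDG, recover at 32 to 34 °C for about 12 minutes, then hold in room-temperature HEPES aCSF for at least an hour.
5. Record at 32 to 34 °C with potassium gluconate, biocytin and synaptic blockers. You will need infrared optics and a water-immersion objective.
6. Inject a 0.5 to 15 Hz chirp over 20 seconds, keeping deflections near 5 mV. Measure resonance frequency, strength and sag.
7. Repeat in 10 µM ZD7288, restoring the same membrane potential, around −70 mV. Fifteen minutes may suffice near the surface of your warm slices, but block can take over an hour deep in thick, cool ones, and measuring early underestimates the effect. In your first cells, follow the HCN current with hyperpolarizing voltage steps and set the exposure by when block levels off near completion. Confirm loss of sag in every cell.

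ZD7288 washes out poorly, so use one cell per slice and interleave vehicle controls. Note depth from the pia, since deeper cells tend to have more HCN current. Book a long day with a helper, and aim for at least five patients, analyzing cells nested within patient.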